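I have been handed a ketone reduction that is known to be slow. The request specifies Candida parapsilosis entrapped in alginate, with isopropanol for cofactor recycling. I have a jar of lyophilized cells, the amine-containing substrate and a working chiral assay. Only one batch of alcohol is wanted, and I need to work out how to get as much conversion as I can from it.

Most people would reach for calcium chloride, assuming zinc would poison the yeast. That could cost me product, since freshly made zinc beads can carry a reluctant ketone considerably further, even one containing an amine. Calcium pulls ahead only after several reuses. I will start with zinc and keep calcium as my comparator.

For the slurry, I need 0.8 g sodium alginate dissolved in 40 mL water at 50 °C, cooled, then stirred for an hour with 4 g cells in 20 mL water. I will drip 1.5–2 mm beads into chilled 2% w/v baths of each chloride, allow 12 hours, and wash three times with 50 mM Tris, pH 7.5.

My flasks will shake at 30 °C with 0.3 g beads per mL of 25 mM Tris, pH 7.0, plus 10 mM ketone and 4% v/v isopropanol. Another gets free cells at matching biomass and ketone concentration.

My strain may behave differently, as the evidence is narrow. I want conversions at 2, 4, 8 and 24 hours, plus enantiomeric excess, before committing the material.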